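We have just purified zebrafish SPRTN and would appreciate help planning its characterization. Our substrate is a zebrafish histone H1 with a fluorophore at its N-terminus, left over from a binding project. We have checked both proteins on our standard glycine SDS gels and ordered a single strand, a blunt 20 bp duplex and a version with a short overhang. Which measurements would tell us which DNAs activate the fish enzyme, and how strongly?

Remake the substrate first, because dye position could decide your answer. Short blunt duplexes can activate SPRTN mainly to nip about 2 kDa from H1's C-terminus. Your N-terminal dye would stay on a nearly full-sized protein, and the released piece would be invisible. An activating duplex could thus appear to do nothing, even beside a convincing single-strand digest.

1. Make H1 with a sole cysteine at the very C-terminus and attach Cy5. Do not take the fish proteins' end preference for granted. Compare this version with your N-terminal one, and keep whichever loses full-length fluorescence sooner.
2. Purify away all the free dye you can, since it may obscure the product you most need to see. Purify the annealed duplexes too, because residual single strands can activate the enzyme.
3. Begin with 2 µM SPRTN, 1 µM H1 and 2.7 µM DNA at 30°C in pH 7.4 buffer containing 150 mM NaCl. Collect samples from zero to two hours. Include reactions lacking DNA, reactions lacking enzyme, and a catalytically dead enzyme to check for contaminating proteases.
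4. Switch to Tris-Tricine gels. Stop while the front is still in the gel, and record fluorescence from top to bottom before any staining.
5. Accept any product that builds up above the controls as evidence of activation, including a lone band near the front. Check that the full-length band dims as it appears.
6. Express full-length fluorescence as a fraction of its starting value and fit F(t) = P + (1 − P)exp(−kt). Here P is the plateau, and k(1 − P) is the initial rate by which to order your DNAs.

Describe product sizes and SPRTN self-cleavage apart from that ranking. Test again before extending it to longer or circular DNA, other salt concentrations, or polyubiquitinated substrates, which can be cut around a hundred times faster.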